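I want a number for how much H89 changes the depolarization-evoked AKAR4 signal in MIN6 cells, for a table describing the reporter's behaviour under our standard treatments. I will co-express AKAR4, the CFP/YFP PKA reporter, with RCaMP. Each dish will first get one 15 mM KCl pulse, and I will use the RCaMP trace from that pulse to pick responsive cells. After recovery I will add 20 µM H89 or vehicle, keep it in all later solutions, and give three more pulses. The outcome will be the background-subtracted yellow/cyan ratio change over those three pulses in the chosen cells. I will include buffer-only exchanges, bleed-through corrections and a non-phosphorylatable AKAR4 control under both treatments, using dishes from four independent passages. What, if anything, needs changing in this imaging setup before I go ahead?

The table needs the effect of 20 µM H89 on the evoked signal under our conditions, which is a narrower claim than saying how much of that signal depends on PKA. At this concentration H89 can inhibit other kinases and may alter calcium entry. That would matter if I were assigning a mechanism, but any such action is part of the treatment effect I am describing.

Selection could mislead me if the drug influenced which cells counted as responsive, because I would then discard the cells it affected most. However, I choose them from the first pulse, before either treatment is present, and I use RCaMP to do it. Cells picked for a strong first response may respond less next time, and repeated depolarization may cause rundown, but the vehicle dishes go through the same selection and the same pulses.

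The ratio could also move without any change in phosphorylation. Compound fluorescence, a pH effect on YFP or unequal bleaching should all appear in the non-phosphorylatable reporter, which I am running under both treatments. Buffer exchanges cover disturbances from changing solutions, and the bleed-through corrections address RCaMP leaking into the FRET measurement. H89 is reversible, but it stays in every later solution, so the pulses will not wash it out.

I expect H89 may lower the resting ratio as well. Since my outcome is the change evoked by the pulses, a lower starting level is not itself counted as a smaller response. Four independent passages should give a reasonable first estimate of the effect and of how much it varies between cultures.

I am fairly confident that this design measures what the table will say it does. Nothing needs changing, and I will go ahead as planned.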